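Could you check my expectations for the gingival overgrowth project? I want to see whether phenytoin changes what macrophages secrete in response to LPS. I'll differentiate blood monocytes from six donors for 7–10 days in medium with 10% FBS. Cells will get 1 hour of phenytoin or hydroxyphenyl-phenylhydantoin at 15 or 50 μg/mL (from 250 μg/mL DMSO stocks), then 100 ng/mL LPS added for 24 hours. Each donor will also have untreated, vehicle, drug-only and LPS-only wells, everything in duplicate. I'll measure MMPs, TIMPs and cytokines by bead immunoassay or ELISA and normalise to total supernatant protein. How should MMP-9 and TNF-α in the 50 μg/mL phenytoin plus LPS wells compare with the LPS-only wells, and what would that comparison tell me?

The comparison depends first on what goes into the well with the drug. Reaching 50 μg/mL from a 250 μg/mL stock is a fivefold dilution, so those wells will contain 20% DMSO. Even the 15 μg/mL wells will contain 6%. Macrophage experiments normally stay around 0.1–0.5%, and about 1–2% can already alter LPS responses. At 20%, osmotic stress and membrane damage will begin during the pretreatment hour, and few cells should survive 25 hours.

Phenytoin or its metabolite might also cause some toxicity with LPS, but at these concentrations that should be minor beside the solvent. Your vehicle wells would reveal the damage if they match the DMSO concentration and you inspect the cells, but without LPS they make little TNF-α anyway. You need vehicle plus LPS as the comparator.

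Normalising to supernatant protein will not correct for cell loss. Medium with 10% FBS contains roughly 3–4 mg/mL of protein, far more than the cells contribute, so you would divide live and dead wells by nearly the same number.

I therefore expect both readings to be far below LPS alone, with TNF-α near background and MMP-9 very low, apart from any released by dying cells or left in the medium beforehand. The metabolite wells should look much the same. That would reflect DMSO toxicity and tell you nothing about phenytoin or gingival overgrowth. Check first whether the stock concentration is a unit error. If it is correct, remake the stocks at about 25 mg/mL, which gives 0.2% DMSO at the top dose, and check for crystals after dilution. Match DMSO across the treated wells and their controls, add vehicle plus LPS, measure viability at 24 hours, and normalise to viable cell number if needed.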